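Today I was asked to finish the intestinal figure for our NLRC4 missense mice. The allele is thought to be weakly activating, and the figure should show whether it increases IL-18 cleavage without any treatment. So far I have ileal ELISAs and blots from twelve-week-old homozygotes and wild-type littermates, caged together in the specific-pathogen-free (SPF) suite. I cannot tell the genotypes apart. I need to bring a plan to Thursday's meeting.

Intestinal IL-18 in an untreated mouse is already induced, largely by its own microbiota. So my "baseline" lanes show stimulated tissue, and a weak allele could be invisible against it. Shared parents and cages don't help with that. I need mice without microbes, where the wild-type lanes should be almost empty and the allele may still produce a band.

First I'll check serum IL-18 in the animals we have. It might separate the genotypes even in SPF housing, and I could use that to argue for the expense.

The main request is germ-free rederivation. The gnotobiotic core would implant heterozygous embryos into germ-free females, then intercross the pups once grown to give me homozygotes and wild-type littermates. They must stay in isolators to the end, with negative cultures and 16S PCR. I should warn everyone that this means several months. Someone will suggest antibiotics, but those leave survivors and aren't an established substitute.

I still want fresh SPF mice of each genotype, because this allele could need bacterial ligands and go quiet without them. That makes four groups, matched on age and sex. The spread in my ELISAs will guide group size.

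From each mouse I'll take serum, ileum and colon, with the segments flushed, weighed and snap-frozen intact. Stripping off the epithelium for analysis risks seeing precursor alone. Everything gets assayed together and corrected for total protein, and the blots get one mouse per lane.

For each segment I'll compute mutant minus wild type in each housing condition, then test the germ-free value minus the SPF value as the interaction. More 24 kDa precursor won't count as maturation. I need more of the 18 kDa form.

The basis for all this is only one homozygous line, and the mechanism is unproven, so my first check will be whether wild-type IL-18 really plunges in the isolators. Even with a clear result, my legend can't claim caspase-1 dependence, a cell of origin, or disease.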